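Can waiting longer make an effect harder to see?

Pharmacologists block protein synthesis with cycloheximide to ask whether a gene can switch on without new protein. Some transcripts are held back at first and then catch up, probably through stress signalling and lost feedback. Measured late, they seem never to have needed new protein.

Stem cell biologists screen mixed cultures for factors that drive differentiation. Potent factors act within a day, but their cells then divide slowly and die more often while their neighbours multiply. A harvest several days later loses strong hits.

In both cases, the system keeps changing after it responds, and the later changes erase the evidence.

**Exercise**

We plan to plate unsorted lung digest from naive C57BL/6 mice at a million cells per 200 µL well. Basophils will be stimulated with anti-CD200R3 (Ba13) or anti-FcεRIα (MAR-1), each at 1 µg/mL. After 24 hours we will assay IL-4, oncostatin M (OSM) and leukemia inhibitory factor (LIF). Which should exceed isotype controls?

**Solution**

Here too, a triggered response is inspected once, long afterward. The antibody corresponds to the inducing signal, and the day-old supernatant to the late harvest. Any short-lived rise will be underestimated, and might be declared absent.

The analogy can't identify which cytokine is vulnerable. That is a particular fact about these digests: after MAR-1, expect IL-4 and OSM to remain elevated, while LIF, raised at 3 hours, may no longer exceed controls. Nor can it predict that Ba13 may induce none of the three at either time, although lung basophils express its target's transcript. Neither behaviour has a known cause.

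To see all three, use MAR-1 at 1 µg/mL, without priming, and collect at 3 hours, when spontaneous release is also lower. Because other laboratories report mixed results, first check both antibodies in separate 3-hour and 24-hour wells, taking IL-4 above isotype as evidence of activation.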